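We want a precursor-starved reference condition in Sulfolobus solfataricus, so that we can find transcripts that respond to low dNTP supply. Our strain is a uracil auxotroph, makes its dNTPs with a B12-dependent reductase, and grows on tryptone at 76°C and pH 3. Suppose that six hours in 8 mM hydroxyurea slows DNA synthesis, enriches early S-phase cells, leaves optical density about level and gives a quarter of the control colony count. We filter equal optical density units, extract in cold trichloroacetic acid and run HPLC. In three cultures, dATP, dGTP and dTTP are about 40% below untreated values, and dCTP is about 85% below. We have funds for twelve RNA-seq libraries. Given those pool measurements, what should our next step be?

Hydroxyurea slowed replication, cells gathered in early S phase, and all four dNTPs fell in three cultures. The natural next step is to call this precursor starvation and sequence it. The uneven fall is no objection, since pools turn over at different rates, and a general loss during extraction should affect the controls equally.

If those libraries later proved to describe something else, the likeliest explanation would be that the cells were poisoned and their pools fell as a consequence. Hydroxyurea classically quenches a tyrosyl radical that a B12-dependent reductase does not use. It may also break down into reactive products over six hours in hot acid. Damage could then slow replication and produce the same cell cycle profile.

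The normalization makes that a serious possibility. Optical density held level while colony counts fell to a quarter of the control, so the filters may have collected many cells that scatter light but have lost their nucleotides. Failure to form a colony does not prove leakage, but if only 40% of the biomass were empty, that would explain the matching declines in dATP, dGTP and dTTP without any shortage in intact cells.

Leakage alone would not explain dCTP, which would still be at a quarter of normal after that correction. This could be a real, selective shortage. It could also reflect disturbed pyrimidine supply or attack on cytosine by hydroxylamine from the drug, and either should lower CTP too. Switching to uracil withdrawal would not give a cleaner reference, because it would drain the substrates for transcription itself.

I would hold the libraries and quantify the four ribonucleoside triphosphates in the same extracts, using the existing traces if they resolve them. Ribonucleotides near control levels would support selective dNTP depletion and justify sequencing. If ATP and GTP are down by about 40%, or CTP tracks dCTP, this treatment should not serve as the reference. I think general injury is more likely than not, and I am confident that the present measurements cannot distinguish it from starvation.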